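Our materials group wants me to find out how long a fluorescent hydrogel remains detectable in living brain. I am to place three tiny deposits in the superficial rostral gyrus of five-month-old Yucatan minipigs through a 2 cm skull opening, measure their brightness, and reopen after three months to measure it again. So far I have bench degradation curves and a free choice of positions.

A deposit hidden by bone would look just like one that had dissolved. Over three months, these pigs' remodeling skulls are likely to cover the lateral cortex while leaving the medial cortex exposed, so scattering the deposits is risky. I will line them up front to back in the medial half, clear of the sagittal sinus and its veins, and photograph nearby vessels. If one vanishes, I will follow those vessels and widen the opening laterally before calling it degraded. No safe margin is known, so I will measure rim distances at both operations.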